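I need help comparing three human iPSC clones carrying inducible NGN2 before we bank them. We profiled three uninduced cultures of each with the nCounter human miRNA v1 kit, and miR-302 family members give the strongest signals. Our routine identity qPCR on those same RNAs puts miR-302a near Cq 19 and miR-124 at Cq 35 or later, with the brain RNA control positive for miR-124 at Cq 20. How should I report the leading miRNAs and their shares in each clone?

A hasty table of raw counts would confuse lane differences with clone differences, and summing every probe would pad the total with background. Ordinary processing deals with both.

A more serious error arises when an abundant miRNA goes uncounted. The v1 kit can miss miR-124 in induced neurons, where it may dominate. That calls for estimating its counts from its qPCR ratio to miRNAs measured well on both platforms, then recomputing all shares. Your qPCR, however, places miR-124 at least 16 cycles behind miR-302a with an assay that works. It is far too scarce to affect the total, so no substitution is needed.

1. Review the imaging, binding density and positive control flags for all nine lanes, and repeat or exclude any that fail.
2. Set a background threshold for each lane, such as the mean of its negative controls plus two standard deviations, and flag probes below it.
3. Normalize to the positive controls. Take their geometric mean in each lane, then multiply that lane's counts by the average of those means divided by its own mean.
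4. Keep miRNAs that clear background in all cultures of at least one clone, and use that same set throughout. Leave control and housekeeping probes out of the set.
5. Divide each retained count by the sum of retained counts in its sample, and multiply by 100.
6. Average the three percentages for each miRNA within each clone and rank them. Plot the individual cultures too, so readers can judge clone differences against culture variation.
7. Describe the results as shares of detected panel counts, and state that miR-124 was scarce by qPCR.

You can write the report from the data you already have.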